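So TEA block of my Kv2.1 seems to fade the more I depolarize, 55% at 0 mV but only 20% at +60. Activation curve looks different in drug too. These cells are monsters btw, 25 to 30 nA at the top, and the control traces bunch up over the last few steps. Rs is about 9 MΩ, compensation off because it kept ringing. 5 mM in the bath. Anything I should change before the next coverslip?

Fix the series resistance first, because it could explain all of this. At 30 nA, 9 MΩ implies a 270 mV error, which exceeds your driving force, so recheck Rs and the gain. Either way, the pipette is largely limiting the current. That bunches the top steps, and when TEA blocks channels, the membrane depolarizes further, hiding block and distorting the activation curve.

Aim for 1 to 3 nA at +60. For the next coverslip, pick the dimmest cells if you have a marker, use 1.5 to 2.5 MΩ pipettes, and accept only Rs below about 5 MΩ. Compensate 80%, which leaves a 3 mV error at 3 nA. To stop the ringing, lower the bath level, cancel the capacitance transients carefully, and raise compensation gradually with a lag of 50 to 100 µs.

If they're all monsters, pull outside-out patches today, or replace most internal potassium with NMDG, remembering that potassium affects Kv2.1's TEA sensitivity. Next time, use five to ten times less DNA or record earlier.

Keep 5 mM TEA, which is near the IC50, and include a washout. With good clamp, expect roughly half block with little voltage dependence. Repeat the existing activation curves, since errors this large can't be corrected reliably offline.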